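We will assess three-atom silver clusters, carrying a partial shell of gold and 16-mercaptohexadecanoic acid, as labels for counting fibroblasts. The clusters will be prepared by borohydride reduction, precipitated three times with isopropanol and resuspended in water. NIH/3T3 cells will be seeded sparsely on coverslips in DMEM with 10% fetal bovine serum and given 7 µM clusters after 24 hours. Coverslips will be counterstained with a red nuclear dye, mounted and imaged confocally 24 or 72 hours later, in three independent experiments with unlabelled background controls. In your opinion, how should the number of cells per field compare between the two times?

Let's put the two coverslips side by side and ask what differs. The later one has had 48 more hours to grow. NIH/3T3 cells in 10% serum double roughly every 20 to 24 hours, so we have time for about two doublings, provided sparse seeding leaves enough room.

It has also had three times the exposure to silver, so toxicity would not cancel between the times. If 7 µM refers to clusters, we have about 21 µM silver, which could harm cells if it were all free ions. To erase the increase, however, the label would have to stop growth almost completely or kill cells as fast as they divide. Here the silver is bound within a gold and thiolate coating, three precipitations remove most soluble leftovers, and chloride and serum proteins bind much of any silver that escapes. We might see modest slowing, but wholesale damage is unlikely. Counting nuclei on the unlabelled coverslips at matching times will show any growth penalty.

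Then we ask whether a cell is equally detectable on both days. Division shares the internalised label between daughters, and crowded cytoplasms merge, so counting by cluster fluorescence alone could undercount the later sample. Subtracting unlabelled background would not correct that. But we have the red nuclear dye, which is applied afresh to each coverslip and marks cells regardless of their cluster content. Nuclei remain separable in a fibroblast monolayer, so this error should be small beside a severalfold increase.

We should therefore expect clearly more cells per field at 72 hours, roughly three to five times the 24-hour count, or somewhat less if they approach confluence. The cells should look healthy and carry the label, although each may be dimmer. We would count nuclei in equal-sized fields and score the fraction that is cluster-positive to judge the label itself.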